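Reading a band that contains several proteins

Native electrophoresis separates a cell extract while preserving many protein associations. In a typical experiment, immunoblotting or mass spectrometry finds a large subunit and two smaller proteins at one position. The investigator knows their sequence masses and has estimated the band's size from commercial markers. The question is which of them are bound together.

A quick sum can put a protein into a complex that lacks it, and overlook the real complex higher up. A small disordered protein may carry its partners to an apparent mass as much as roughly twice the true one. It may also form a ladder of self-oligomers, one of which falls in the original band. No general correction factor exists.

The remedy is to measure where each candidate runs. List the free subunits, self-oligomers and possible complexes. Run each purified component at several dilutions, looking for a native ladder that collapses in SDS. Then assemble the complexes, verify their contents, keep them cold and load them next to the sample. Probe whole lanes for every component, and discount candidates that migrate elsewhere. For membrane proteins, especially small ones, first match detergent and lipid or spike the standard into extract, since both affect mobility.

A match is supporting evidence only. Draw contacts where co-immunoprecipitation across knockout and rescue lines agrees. These effects are not seen consistently across laboratories, so check them in your own gel system.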